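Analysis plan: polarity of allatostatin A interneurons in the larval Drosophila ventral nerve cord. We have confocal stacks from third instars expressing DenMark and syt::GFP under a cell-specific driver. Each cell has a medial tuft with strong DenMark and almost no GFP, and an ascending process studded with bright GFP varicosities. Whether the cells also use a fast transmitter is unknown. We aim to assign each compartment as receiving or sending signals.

Peptides are stored in dense-core vesicles, classical transmitters are stored in small clear vesicles, and the two pools often occupy different branches. In peptidergic cells, syt::GFP can mainly follow the dense-core pool. The dark tuft could therefore make output synapses. The bright varicosities do not validate its negative signal, since they may only show that the reporter finds peptide stores.

1. We will trace membrane-labeled single-cell clones, so that overlapping processes from different cells are not mistaken for one mixed branch.
2. We will compare nsyb::GFP, syt::GFP, allatostatin A immunostaining and DenMark in each region, using separate crosses for the GFP reporters. This step matters most, because nsyb::GFP can reveal vesicles where both syt::GFP and peptide are scarce.
3. We will score input, synaptic output and peptide release separately. DenMark plus nsyb::GFP without peptide suggests mixed input and synaptic output. All markers together suggest a mixed branch that also releases peptide. Peptide-rich varicosities without DenMark suggest peptide release, often non-synaptic. DenMark alone suggests input only after both vesicle reporters have been tested. Faint, continuous label in primary neurites will count as probable transport.
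4. We will examine disputed regions by serial-section immunogold electron microscopy, sampling both at and between varicosities. An output requires clustered clear vesicles or a dense bar opposite a postsynaptic thickening. Typical T-bars can be rare and will not be required.
5. If our antibody fails in sections, we will express a peptide with a proven antibody, first confirming that its native projections are distinguishable. To capture exocytosis, we will incubate in 0.4% tannic acid for 30 minutes before fixation.

Immunogold misses many peptide-poor profiles, so a few outputs would establish their existence but not their share. The reporters' preferences are inferred from staining in one cell class, and our tuft may prove purely receptive. Until these checks are done, we will report it as "input, synaptic output unresolved."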